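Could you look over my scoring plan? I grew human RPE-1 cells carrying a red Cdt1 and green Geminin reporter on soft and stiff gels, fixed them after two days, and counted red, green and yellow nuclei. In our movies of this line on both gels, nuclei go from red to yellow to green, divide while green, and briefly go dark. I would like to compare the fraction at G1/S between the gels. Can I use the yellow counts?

Your cells stay green until they divide, so they pass through yellow only once per cycle. You can therefore score yellow nuclei as G1/S.

That reading fails when the Cdt1 probe returns before division, as it can with axolotl FUCCI. Double-positive cells then include G2/M, and separating them takes an EdU pulse longer than G2 plus M, which labels the G2/M cells and leaves the G1/S cells blank. Your movies show no such return on either gel, so you have no need for that step.

Identify mitoses by their condensed chromatin, then score the remaining nuclei as G0/G1 if red, G1/S if yellow, and S/G2 if green. List dark nuclei separately. Divide yellow nuclei by total nuclei for each gel, and compare the conditions using independent cultures as replicates. Describe the result as a phase fraction, since one time point does not give a proliferation rate.

Laboratories differ on whether they see a second overlap, so check the color order again if you change the construct or cell line.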